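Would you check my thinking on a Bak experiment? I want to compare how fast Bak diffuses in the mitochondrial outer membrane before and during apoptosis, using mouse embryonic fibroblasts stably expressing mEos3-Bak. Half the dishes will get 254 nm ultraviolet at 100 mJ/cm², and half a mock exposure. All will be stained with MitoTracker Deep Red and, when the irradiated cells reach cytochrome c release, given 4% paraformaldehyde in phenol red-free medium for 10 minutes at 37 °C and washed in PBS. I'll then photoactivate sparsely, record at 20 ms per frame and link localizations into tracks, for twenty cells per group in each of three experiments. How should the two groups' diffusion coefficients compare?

Imagine that you finish with good mitochondrial staining, confirmed cytochrome c release and plenty of tracks, yet find that Bak diffuses equally slowly in both groups. The step those checks would miss is the paraformaldehyde, because both groups receive it before tracking. Ten minutes in 4% at 37 °C fixes the cells, even when it is made up in imaging medium, and washing in PBS does not undo the cross-links. Most Bak will be tethered to neighbouring proteins. Some membrane proteins retain mobility after brief fixation, but that motion reflects incomplete cross-linking and cannot give you the living rate.

The software will still return coefficients, because localization error makes a stationary molecule appear to move. With a rough precision of 20 to 30 nm and 20 ms frames, uncorrected single-step estimates would be about 0.02 to 0.05 µm²/s. That could pass for slow diffusion, whereas a freely moving outer membrane protein might manage a few tenths or more. Differences in background, or false links between neighbours in dense apoptotic clusters, could even produce a reproducible group difference. Fixation might also alter Bak's arrangement somewhat, but that is minor here, since even perfectly preserved positions would not preserve motion.

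As written, I expect both groups to sit near the localization noise floor, with nearly flat mean squared displacement curves and no interpretable difference in diffusion. Omit the fixative and track living cells at 37 °C in buffered, phenol red-free medium, ideally identifying permeabilized cells with a spectrally compatible intermembrane-space reporter. Load MitoTracker before irradiation, while the membrane potential is intact, and keep fixed dishes as your immobile reference. In live cells, I would expect apoptosis to shift Bak towards a slower, more confined population as it oligomerizes.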